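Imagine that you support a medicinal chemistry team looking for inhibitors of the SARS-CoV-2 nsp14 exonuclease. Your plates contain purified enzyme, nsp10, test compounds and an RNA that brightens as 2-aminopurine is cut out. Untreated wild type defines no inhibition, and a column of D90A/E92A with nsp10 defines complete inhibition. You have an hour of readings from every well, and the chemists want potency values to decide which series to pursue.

Fluorescence in these wells records accumulated product, so even a feeble enzyme can build a sizable signal in an hour. Is this mutant feeble or dead? The field has not agreed, and you must find out for your own preparation. If it cuts, your floor is too high, inhibition is overstated and a good compound can score above one hundred percent.

So anchor the scale with RNA that has received no enzyme. Take slopes from the linear phase after any lag, and calculate percent inhibition as 100 × [1 − (v_compound − v_blank)/(v_untreated − v_blank)]. Fit your potencies to those values.

Then follow the mutant well past the point where wild type finishes. Suppose it rises. Many of you will blame RNase, but test that idea first. Take separately purified nsp10, mutant and wild type, and assay them singly and as nuclease–partner pairs at the same concentrations. Comparable activity from a lone protein suggests contamination. Activity confined to the pair supports intrinsic catalysis, with wild-type carryover still possible. Seek a second reading by FRET or gel, and report what you detected alongside your conditions and detection limit.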